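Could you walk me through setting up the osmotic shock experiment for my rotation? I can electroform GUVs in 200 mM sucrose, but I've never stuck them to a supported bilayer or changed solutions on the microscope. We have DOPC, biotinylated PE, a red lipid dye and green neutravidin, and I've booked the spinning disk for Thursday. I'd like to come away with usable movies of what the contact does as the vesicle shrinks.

Stick the GUVs down in osmotically matched buffer, then add concentrated glucose while recording. Rehearse before Thursday if you can.

- Make both membranes from DOPC with 1 mol% biotin-PE. Put 0.3% red dye in the GUVs only.
- Sonicate or extrude the bilayer lipids at 0.5 mg/mL in 150 mM NaCl, 10 mM HEPES, pH 7.4. Incubate for 30 minutes in open wells on freshly plasma-cleaned glass.
- Wash ten times, always keeping the glass submerged because air destroys bilayers.
- Add 50 µg/mL neutravidin for 20 minutes. Wash thoroughly into roughly 100 mM NaCl with HEPES, matched to your sucrose by osmometer.
- Add 10 µL of GUVs to 190 µL using a cut tip, cover and wait 30 minutes.
- Focus on an evenly green contact and record both channels at low power, one frame per second, with focus lock.
- After 30 seconds, gently add 50 µL of buffer containing 500 mM glucose. This gives a 100 mM step, and much smaller ones may not open the contact. Record for ten minutes, then take a z-stack.

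Look for dark holes in green where the red membrane lifts, indicating water pockets. These stretch the bonds and push them aside intact. Crowded bonds slow water and solute movement in the gap, so use less biotin if you get only tiny holes near the edge. If nothing happens, double the dose. If vesicles won't stick, wash out free neutravidin more thoroughly.

Prepare four wells, since each gives only one first shock, and use one for a matched-buffer control.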